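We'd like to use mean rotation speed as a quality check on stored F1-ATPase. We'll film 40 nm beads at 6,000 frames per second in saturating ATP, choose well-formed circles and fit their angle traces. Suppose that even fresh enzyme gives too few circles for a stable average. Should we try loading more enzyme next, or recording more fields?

Both options keep a rule that counts something only when it is big enough to see plainly. Such rules lose the small but real. Geneticists undercount DNA segments carried along by mobile elements when they impose a minimum length, because some true segments are tiny.

Your equivalent is a rotor whose orbit blurs into a spot. These can be most of the working motors, and the visible circles can average about a fifth slower than the population. More circles could simply give you a more precise underestimate.

Try the rejected tracks first, along with an ATP-free recording. Don't fit their angles, because noise crossing the centre erases turns. Compute the power spectrum of x + iy, calling forward power F and reverse power R. Leaving out drift frequencies, accept beads with sum(F − R)/sum(F + R) of at least 0.15, raising the bar until hardly any controls pass. Fit a Gaussian to F − R during sustained spinning, and average the centre frequencies for each batch.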